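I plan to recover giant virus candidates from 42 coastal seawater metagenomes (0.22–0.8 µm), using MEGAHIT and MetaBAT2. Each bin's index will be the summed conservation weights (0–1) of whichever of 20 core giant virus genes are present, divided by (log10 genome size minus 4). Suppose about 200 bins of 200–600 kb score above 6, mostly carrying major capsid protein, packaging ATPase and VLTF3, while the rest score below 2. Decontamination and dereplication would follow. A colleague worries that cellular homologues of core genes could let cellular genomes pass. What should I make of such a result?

Let's put numbers on your colleague's worry. Cells do carry homologues of core genes such as RNA polymerase subunits and helicases. At 200–600 kb, our denominator is about 1.3–1.8, so scoring above 6 requires summed weights of roughly 8–11. A 3 Mb bacterium would need about 15 from only 20 genes, each worth at most 1. A small cellular fragment escapes that size penalty, but still needs at least eight markers. A few homologues fit the group below 2, and would not explain capsid protein, packaging ATPase and VLTF3 occurring together.

Next, we ask what the processing does besides its intended job. Our filters retain plenty of bacteria and some tiny algae, and MEGAHIT and MetaBAT2 can join their sequence to viral sequence. Algae can also carry integrated giant virus genes. However, the 0.8 µm filter removes most eukaryotic cells, and these routes would have to produce compact, marker-rich bins about 200 times to explain the result. Some mixed bins are plausible, and our decontamination step addresses them.

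The filters also lose the largest virions and some small ones. That limits which viruses we recover without making the recovered ones false.

We should therefore read these roughly 200 bins as strong giant virus candidates. The wide score gap, appropriate sizes and viral hallmark genes agree, and cellular homologues are not a credible general explanation. We can proceed with decontamination and dereplication, expecting fewer distinct genomes once repeats across samples collapse.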